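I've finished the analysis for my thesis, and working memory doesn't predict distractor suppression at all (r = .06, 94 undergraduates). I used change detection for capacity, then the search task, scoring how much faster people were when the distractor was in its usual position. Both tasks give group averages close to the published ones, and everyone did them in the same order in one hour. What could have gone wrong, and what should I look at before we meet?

Quite possibly you did nothing wrong. The likeliest problem is that suppression difference scores are mostly noise at the individual level, even when group averages replicate. I'd check these in order:

1. Calculate split-half reliability for both measures, using many random splits and Spearman-Brown correction. Repeat without bivariate outliers on odd versus even trial scores, since they can inflate it. Reliabilities of .2 and .8 would shrink a true correlation of .30 to .12.
2. Inspect the scatterplot for outliers, near-chance performers and a narrow capacity range.
3. Fit a trial-level mixed model of log RT, testing capacity by distractor location with random location slopes. Repeat adjusting for capture (rare-location minus distractor-absent RT, from separate trials), since high-capacity people may have less distraction to suppress, masking better learning.

The relationship may also really be small. Your 95% interval is about -.14 to .26, so bring that, the plot and the reliabilities. Good reliability argues against a large association, while poor reliability makes this inconclusive. Either is a defensible thesis result.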